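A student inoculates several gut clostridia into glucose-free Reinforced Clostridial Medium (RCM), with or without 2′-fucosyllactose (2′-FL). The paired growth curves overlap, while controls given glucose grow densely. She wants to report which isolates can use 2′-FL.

**Why should she first add a second medium and measure leftover sugar?**
Clostridia that look negative in RCM can consume 2′-FL in yeast-Casitone medium. Evidence is narrow, so she should run both, comparing supernatants with uninoculated medium by thin-layer chromatography.

**Doesn't growth on glucose validate RCM?**
No. Oligosaccharides need additional enzymes or transporters.

**Would a GH95 fucosidase gene justify further media for a remaining negative?**
It would mainly if the enzyme is predicted to be secreted or the isolate also encodes a fucosyllactose transporter. She should check both beforehand.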